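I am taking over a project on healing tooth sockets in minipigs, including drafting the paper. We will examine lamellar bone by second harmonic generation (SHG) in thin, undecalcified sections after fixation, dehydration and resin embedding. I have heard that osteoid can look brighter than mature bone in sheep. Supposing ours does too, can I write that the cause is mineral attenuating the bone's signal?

No, I can offer that only as a candidate. In healing sheep lamellar bone, deep osteoid has sparse fibrils, produces SHG outside the mineral and can be brighter than the adjoining bone. Its emission most likely comes from collagen molecules that are already aligned. The brightness difference is harder to assign: mineral might dim the bone, but the osteoid's collagen might also differ in density, direction or packing, whether in life or following dehydration.

For minipigs, I first need to establish the pattern itself.

1. I will collect unsaturated SHG images from a handful of sections and then map their mineral with backscattered electrons, before any decalcification. Each pair must come from one section, as the next slice has different structure.

2. I will line the images up on interior landmarks, using X-ray fluorescence of marrow iron and bone zinc if needed. The outer border would mislead me, because osteoid does not show in high-energy backscatter.

3. I will look for SHG outside the mineral. The overhang in sheep is around 8 µm, but I need our own value before committing to mapping everything. If there is one, I will try assigning tissue identity from the registered maps.

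4. I will choose osteoid and bone with matching lamellar orientation, clear of the mineral ramp, which spans about 10 µm in sheep. After subtracting background from both, I will divide osteoid by bone. I can say "brighter" only if the quotient exceeds one.

5. If I want to describe our osteoid as fibril-poor, I will request transmission electron microscopy.

Even a large quotient would fit either explanation. Should the measurements support it, I will write, "Unmineralized osteoid gave stronger SHG than adjacent bone, possibly through attenuation by mineral or through native or processing-related differences in collagen organization." I will keep any causal claim out of the title and conclusions.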